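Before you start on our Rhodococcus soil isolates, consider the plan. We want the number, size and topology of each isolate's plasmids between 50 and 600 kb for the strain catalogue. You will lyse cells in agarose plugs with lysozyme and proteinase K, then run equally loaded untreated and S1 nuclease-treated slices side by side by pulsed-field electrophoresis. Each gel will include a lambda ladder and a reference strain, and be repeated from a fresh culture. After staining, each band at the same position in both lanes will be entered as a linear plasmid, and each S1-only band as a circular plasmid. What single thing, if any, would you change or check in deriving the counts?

Your scoring rule rests on sound behaviour. Large intact circles mostly stay in the well or migrate anomalously, S1 converts them to full-length linear molecules, and linear plasmids run at their true size in both lanes. Proteinase K removes the terminal proteins that would otherwise retard Rhodococcus linear plasmids. The chromosome is several megabases, so it stays outside your window or contributes a smear, and poor lysis should show up as weak or inconsistent lanes.

Breakage of circles matters more. One double-strand break anywhere in a circle gives the same length of molecule as S1 does. At an illustrative one break per 5 Mb during preparation, about 8% of a 400 kb circle would already be linear. That could give a visible untreated band, which your rule would enter as a linear plasmid. However, it should become several times brighter after S1, whereas a truly linear plasmid would not.

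The count itself depends on each band containing just one plasmid. Suppose bands merge when they lie within 10 kb of each other. Across your 550 kb window, a random pair then has about a 4% chance of overlapping. An isolate with four plasmids, plausible for Rhodococcus, has six pairs and roughly a one-in-five chance of an overlap. Those inputs are guesses, but even half that rate would put errors into a catalogue. Two linear plasmids would be counted as one, and a circle landing on a linear band would disappear from the record. A fresh culture would reproduce the mistake, and neither the ladder nor the reference strain would expose it.

Scoring by position alone therefore carries a real risk of undercounting plasmids and missing circles, so the one thing I would add is a comparison of band intensities. Use unsaturated images of your equally loaded lanes, allowing for length when comparing different bands. A shared band that brightens after S1 contains a circular form, with or without a linear partner, while one unusually bright in both lanes may be a doublet or a higher-copy plasmid. Enter those as unresolved, with a count of at least one.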